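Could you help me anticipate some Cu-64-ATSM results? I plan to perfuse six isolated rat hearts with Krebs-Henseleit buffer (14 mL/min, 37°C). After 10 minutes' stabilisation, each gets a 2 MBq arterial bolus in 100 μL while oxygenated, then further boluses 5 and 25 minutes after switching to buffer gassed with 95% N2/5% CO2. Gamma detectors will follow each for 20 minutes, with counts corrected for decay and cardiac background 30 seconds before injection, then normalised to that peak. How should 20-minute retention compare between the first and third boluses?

I'll start with what holds the copper in the heart. Cu-ATSM is small and lipophilic, so it enters cells readily, where it can be reduced to a charged Cu(I) complex. With oxygen present, most is reoxidised and washes out. When oxygen is scarce, the reduced form lasts long enough to dissociate, leaving copper bound inside the cell. By the third bolus, 25 minutes of nitrogen-gassed buffer should have made the myocardium deeply hypoxic, while constant flow keeps delivery and washout broadly comparable.

My first concern is carryover, because the third bolus lands on activity left by the other two. Subtracting the pre-injection count treats that activity as constant, so any continued washout will make the third retention read low. However, the second bolus will have had about 20 minutes to clear, leaving mostly trapped copper. If, roughly, it leaves 30% of a peak and loses a tenth of that, the error is three percentage points. Erasing the expected difference would take tens of points.

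I also wonder whether the heart will be too damaged to trap tracer, since the last reading comes after 45 minutes of hypoxia. Contraction will fall sharply and some injury is likely, but trapping needs reducing capacity rather than beating. Continued perfusion supplies glucose, assuming standard buffer, and removes acid, and most trapping happens soon after injection. It would take widespread cell rupture to abolish the signal, which seems unlikely by then.

I therefore expect the third bolus to show several times the 20-minute retention of the first. As rough estimates, the oxygenated bolus should wash out to about 5–15% of its peak, while the third should level off at around 35–60%. The second will probably lie between them, or approach the third, because hypoxia is still developing when it arrives.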